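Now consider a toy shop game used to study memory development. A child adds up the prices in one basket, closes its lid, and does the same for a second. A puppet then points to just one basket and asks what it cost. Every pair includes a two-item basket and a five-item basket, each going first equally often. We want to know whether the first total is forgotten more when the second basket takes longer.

Notice that the long wait always belongs to a two-item total. Children retain multi-step totals more poorly, even though the adding precedes the holding, so that advantage can offset the wait and disguise forgetting. No regression can separate the two in these first-basket data. Add small-small and large-large pairs, and score against the child's announced total. Now hold the first basket's size constant and vary the second to estimate forgetting. Then hold the second constant and vary the first to estimate how much a total suffers from its own calculation.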